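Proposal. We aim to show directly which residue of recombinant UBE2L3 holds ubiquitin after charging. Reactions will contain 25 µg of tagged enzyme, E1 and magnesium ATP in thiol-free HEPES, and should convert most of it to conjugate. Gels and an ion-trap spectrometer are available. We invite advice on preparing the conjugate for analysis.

Review. Your choice turns on whether a vulnerable signal can tolerate standard processing. Strong signals often do, since detection seldom demands perfect preservation. Pigmented rat eyes, for instance, retain certain drugs through brief formalin fixation, for unexplained reasons. Your vulnerable signal is the cysteine thioester, and presuming it lost would commit you to needless method development.

Use ordinary SDS-PAGE and in-gel trypsin. With this much conjugate, cysteine-linked diglycine can be identified even after boiling. Avoid DTT and iodoacetamide, search for 114.0429 Da, and process the charged active-site serine mutant and no-ATP controls alongside. Survival may be only partial, so denature scarcer samples in SDS at room temperature, and consider a brief acidic digest if a site goes undetected.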